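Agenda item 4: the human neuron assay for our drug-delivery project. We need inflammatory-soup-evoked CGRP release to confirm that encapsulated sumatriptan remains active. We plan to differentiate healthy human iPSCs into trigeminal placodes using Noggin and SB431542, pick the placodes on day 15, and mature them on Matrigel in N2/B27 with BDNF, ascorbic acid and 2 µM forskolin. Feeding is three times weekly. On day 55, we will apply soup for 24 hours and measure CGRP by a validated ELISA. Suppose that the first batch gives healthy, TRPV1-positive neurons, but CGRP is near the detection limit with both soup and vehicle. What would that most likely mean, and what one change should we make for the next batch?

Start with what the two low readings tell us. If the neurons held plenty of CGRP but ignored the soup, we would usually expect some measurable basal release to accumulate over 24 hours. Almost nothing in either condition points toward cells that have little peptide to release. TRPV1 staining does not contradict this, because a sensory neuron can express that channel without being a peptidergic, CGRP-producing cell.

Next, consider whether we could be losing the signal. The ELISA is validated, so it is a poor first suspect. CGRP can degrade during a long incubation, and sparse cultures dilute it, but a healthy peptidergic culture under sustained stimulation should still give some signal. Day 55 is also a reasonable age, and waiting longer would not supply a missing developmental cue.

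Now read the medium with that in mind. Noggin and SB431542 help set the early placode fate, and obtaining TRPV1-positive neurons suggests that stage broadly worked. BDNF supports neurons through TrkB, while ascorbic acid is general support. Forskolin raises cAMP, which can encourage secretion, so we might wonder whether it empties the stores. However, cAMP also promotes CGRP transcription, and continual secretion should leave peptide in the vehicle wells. We have not yet used the fact that the placodes are picked on day 15. The recipe lists what we add, but the neurons also receive whatever nearby cells secrete or present by contact. What leaves the culture at that step? All the flat cells around the placodes do, at a stage when the neurons may still be choosing a subtype. Losing a cue then could give just this combination of good health, TRPV1 and no peptide.

Reasoning gets us as far as that possibility. That the flat cells really matter was learned by growing placodes with and without them, and it rests on limited evidence. Alone, they tend to mature into non-peptidergic nociceptors. In the mixed culture, most neurons express CGRP, and soup raises release severalfold. What passes between the cells remains unknown.

The likeliest meaning is a non-peptidergic fate caused by isolating the placodes. Replace picking with Accutase dissociation of the entire day-15 culture, replated at 200,000 cells/cm² on Matrigel with the medium unchanged. As the effect may vary by line, stain a spare well for neuronal CGRP at day 55.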